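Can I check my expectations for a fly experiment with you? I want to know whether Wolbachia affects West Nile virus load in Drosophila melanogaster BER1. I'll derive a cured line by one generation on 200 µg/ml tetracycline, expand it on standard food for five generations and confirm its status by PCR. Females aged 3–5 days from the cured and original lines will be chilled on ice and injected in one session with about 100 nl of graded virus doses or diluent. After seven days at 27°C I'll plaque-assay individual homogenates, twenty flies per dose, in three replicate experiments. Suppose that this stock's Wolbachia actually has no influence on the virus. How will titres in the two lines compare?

The step I would look at hardest is the tetracycline, because it also inhibits mitochondrial translation and could leave flies more susceptible in its own right. That would matter in treated flies or their immediate offspring. Yours will be five generations removed from the drug, so carryover should be negligible and mitochondrial function should have largely recovered. A residual effect would need to shift titres severalfold to resemble convincing protection, which is unlikely.

Tetracycline also depletes gut bacteria, and these may not return in the same proportions. However, standard food allows recolonisation, and injection bypasses the gut, where their influence on infection is most direct. Seeding the cured line's vials with faeces from original-line males is a cheap precaution. Chilling, wounding and the diluent can all provoke stress responses, but both lines receive them in the same session, so they should not create a difference.

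If this Wolbachia has no influence on the virus, you should see essentially the same day-seven titres in both lines at each dose, with similar proportions infected and no plaques from diluent-injected flies. Expect the most scatter at the lowest doses, where some flies escape infection, but no consistent excess in the cured line.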